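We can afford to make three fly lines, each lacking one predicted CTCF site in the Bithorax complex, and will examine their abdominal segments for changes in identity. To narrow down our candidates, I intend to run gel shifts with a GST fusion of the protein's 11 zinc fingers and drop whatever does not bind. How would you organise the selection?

Switch to full-length GST-CTCF before dropping anything. Microgram for microgram, it reveals some Bithorax sites that the fly protein's fingers miss, so your screen could eliminate a worthwhile deletion.

Start at 0.2 μg per reaction, with GST alone, unrelated DNA and an established site as controls. Keep any candidate rejected by the fingers in contention until it has been retested. Then check the binders by chromatin immunoprecipitation, because binding in a tube does not guarantee occupancy in the animal. Spend your three lines on sites that pass both tests.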